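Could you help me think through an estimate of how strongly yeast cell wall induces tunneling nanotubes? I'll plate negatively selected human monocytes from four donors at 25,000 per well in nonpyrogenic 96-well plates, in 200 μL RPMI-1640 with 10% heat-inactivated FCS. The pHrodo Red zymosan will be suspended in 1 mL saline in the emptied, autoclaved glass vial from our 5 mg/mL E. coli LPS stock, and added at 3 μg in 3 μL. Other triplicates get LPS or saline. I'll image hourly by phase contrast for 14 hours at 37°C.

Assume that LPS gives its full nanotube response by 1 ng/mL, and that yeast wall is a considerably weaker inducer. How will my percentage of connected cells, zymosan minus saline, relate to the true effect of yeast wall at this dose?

Your zymosan passes through a vial that held very concentrated LPS, so it helps to follow what remains there. Emptying leaves a liquid film and material adsorbed to the glass. Autoclaving sterilizes the vial but does not reliably destroy endotoxin, which takes dry heat, typically 250°C for at least 30 minutes. When you add saline and mix, residual LPS can enter the liquid or coat the particles, and both go into your wells. Serum LPS-binding protein then helps deliver it to CD14 and TLR4 on the monocytes.

Adding 3 μL to 200 μL dilutes the suspension about 68-fold. Reaching 1 ng/mL therefore takes only about 68 ng of active LPS in the vial, equivalent to 14 nL of the old stock. A rough residue of 1–10 μL would contain 5–50 μg and give about 75–750 ng/mL in the well. Even if autoclaving and retention on the glass removed 90%, you would be well above saturation, and a 99% loss would leave you near or above it.

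Your saline wells receive none of this, so subtraction leaves the LPS response in the result, and nonpyrogenic plates do not help. Phase contrast cannot tell which stimulus produced a connection, while pHrodo fluorescence only shows that particles reached acidic compartments.

Zymosan minus saline will most likely substantially overestimate the effect of yeast wall, landing near LPS minus saline in all four donors. You cannot recover the true effect by subtracting the LPS result, because that response is saturated. Make a new suspension from fresh zymosan in a new, certified endotoxin-free tube, since washing the exposed particles may leave LPS attached. Check it with a recombinant factor C assay, as yeast glucan can trigger ordinary LAL tests, or include a TLR4 inhibitor control.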